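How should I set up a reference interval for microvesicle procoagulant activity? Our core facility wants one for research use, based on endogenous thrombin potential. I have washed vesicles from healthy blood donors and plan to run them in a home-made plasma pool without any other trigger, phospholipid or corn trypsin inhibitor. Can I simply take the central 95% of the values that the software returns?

Not yet. The pool's tissue factor pathway inhibitor (TFPI) can leave most healthy curves unfinished and poorly repeatable, despite those omissions. Unfinished curves yield no thrombin potential, so your interval would describe only stronger donors.

Preincubate all plasma, calibrators included, with inhibitory anti-human TFPI antibodies (15 minutes, 37°C, titrated from 100 µg/mL). Make the pool from blood collected in citrate tubes selected for low contact activation, so that blanks stay flat. Tube evidence is modest, so confirm quiet treated blanks and complete donor curves within 90 minutes before calculating percentiles.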